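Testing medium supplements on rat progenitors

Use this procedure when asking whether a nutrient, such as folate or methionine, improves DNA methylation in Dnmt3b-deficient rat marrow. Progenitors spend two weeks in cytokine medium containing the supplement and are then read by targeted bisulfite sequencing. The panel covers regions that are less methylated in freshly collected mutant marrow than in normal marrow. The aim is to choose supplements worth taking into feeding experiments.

1. Check whether the cells retain DNMT3A, as these should. Mouse progenitors that retain it recover some methylation during cytokine growth alone, probably through sustained expression of the enzyme. If rat cells do likewise, useless supplements will look beneficial beside fresh marrow.

2. Run a vehicle-only pilot for the entire two weeks. The mouse observations are sparse, and another species or medium needs its own measurement.

3. Calculate f = (C − M)/(W − M), where C is the pilot's panel mean, M is fresh mutant and W is fresh normal. This tells you how much of the defect disappears without supplementation.

4. Size the experiment on the remaining gap, W − C. For the same endpoint and variance, multiply replicate numbers based on the fresh gap by about 1/(1 − f)². Losing a quarter of the gap nearly doubles the requirement.

5. Include vehicle wells in every run, and score supplements as (supplemented − C)/(W − C) with that run's C. Advance only those that reliably beat vehicle, because recovery shared with those wells is no reason to start a feeding experiment.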